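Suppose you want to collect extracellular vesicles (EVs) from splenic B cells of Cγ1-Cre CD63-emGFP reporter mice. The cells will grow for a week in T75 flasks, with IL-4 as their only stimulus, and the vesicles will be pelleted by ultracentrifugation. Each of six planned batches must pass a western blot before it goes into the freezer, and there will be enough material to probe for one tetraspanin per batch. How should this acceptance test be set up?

The usual approach is to pick any of CD9, CD63 and CD81 and reject batches that lack the band. That fails here because the stimulus determines which markers the blot detects. In these seven-day reporter cultures, IL-4 alone reliably gives CD9, but not CD81 or CD63. Lipopolysaccharide (LPS) plus IL-4 gives all three strongly, probably helped in the case of CD63 by better induction of the reporter.

Use CD9 for the six batches. Because serum might also contribute CD9, run a cell-free medium blank beside it. Check the choice once in a pilot:

1. Set up cultures with 10 ng/mL IL-4, cultures with the same IL-4 plus 3 µg/mL LPS, and medium without cells. Include 10% exosome-depleted serum in all of them and incubate them together for seven days.
2. Clear the media of cells and debris, then pellet at 118,000 × g for 70 minutes at 4 °C.
3. Load 10 µg of EV protein per lane under non-reducing conditions. For the blank, load the pellet from the same volume of medium as went into the IL-4-only lane.
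4. Probe for CD9 (Cell Signaling 98327S, 1:1000), CD81 and CD63.
5. Compare the IL-4-only lane with the blank. Clearly stronger CD9 supports using that marker, although it does not exclude cell debris. Similar CD9 in both lanes means that it cannot qualify the preparation. If CD81 or CD63 rises above the blank, that marker also works in your hands.
6. If a marker is also absent with LPS plus IL-4, check its antibody. For missing CD63, also check that the cells carry the reporter.

Once the pilot supports CD9, accept batches whose CD9 is clearly above the blank, and never discard one merely for lacking CD81 or CD63.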